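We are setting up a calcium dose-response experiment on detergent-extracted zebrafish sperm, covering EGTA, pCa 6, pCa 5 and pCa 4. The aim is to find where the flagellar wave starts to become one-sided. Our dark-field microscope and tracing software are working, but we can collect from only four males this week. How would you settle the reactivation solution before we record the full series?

Most people would start in EGTA and increase ATP until the tails looked lively. That could cost you the top of your curve. As ATP rises, the beat accelerates while the share of sperm that reactivate shrinks. Around 150–200 µM, the pCa 4 slide can be motionless although some controls still move.

Spend your first sample on eight mixtures: 50, 100, 150 and 200 µM ATP, each in EGTA and at pCa 4. Put 50 µM ADP in all of them so that frequency varies less. Keep the extracted sperm on ice and finish within an hour. For each mixture, write down the proportion beating and, separately, how fast they beat.

Let pCa 4 decide. Take the ATP concentration with the most regularly beating cells there, likely the lowest, and keep it for the whole series. Slow strokes are fine for tracing, although their frequency does not represent live sperm. Show the proportion beating beside each asymmetry value.

Support for that upper limit is narrow, so redo this check if you alter the buffer.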